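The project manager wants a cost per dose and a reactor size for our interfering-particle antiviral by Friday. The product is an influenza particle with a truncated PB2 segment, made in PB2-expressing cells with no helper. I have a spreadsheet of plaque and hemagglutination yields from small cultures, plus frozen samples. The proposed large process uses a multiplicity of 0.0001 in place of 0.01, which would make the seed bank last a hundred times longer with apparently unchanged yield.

A titer from complementing cells counts particles whether or not they carry the truncated segment. The cells already make PB2, so growth should not depend on it, but antiviral competition does. At 0.0001, particles missing it mostly infect alone and probably expand over several rounds. If I divide spreadsheet yield by a plaque-based dose, I could promise over ten times more product than we can deliver.

I need yield expressed as activity. I will arrange cultures at tenfold steps from 0.1 to 0.0001, each collected at its own plaque peak so that later decay does not distort the comparison. On released particles, I will run RT-qPCR with a primer across the deletion junction and also quantify segments 5 and 8. The ratio I want is junction copies divided by the mean of those two. If they agree and the ratio sinks with the inoculum, segment loss is likely. I need replicates, as these assays can wander by almost half. RT-PCR of every segment will reveal new deletions, though clean bands cannot show that all particles contain ours.

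Next comes the measurement that sets the price. I will test dilutions of each harvest in non-complementing cells against a challenge multiplicity of 0.01, since a strong challenge can conceal potency differences. I will read plaques on non-complementing cells, because hemagglutination would count defective progeny too. I will pick the process on suppression, with RNA and titer as support, since an RNA-rich harvest can still perform poorly.

Doses per run will equal recovered volume divided by the volume matching one reference dose's suppression. Run cost divided by that number gives cost per dose.

Friday's estimate will provisionally assume 0.01. That value rests on thin evidence, and 0.001 might serve, so we must repeat the checks at scale and with each new seed. Animal dosing also needs confirmation, because our MDCK assay with trypsin largely misses interferon effects.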